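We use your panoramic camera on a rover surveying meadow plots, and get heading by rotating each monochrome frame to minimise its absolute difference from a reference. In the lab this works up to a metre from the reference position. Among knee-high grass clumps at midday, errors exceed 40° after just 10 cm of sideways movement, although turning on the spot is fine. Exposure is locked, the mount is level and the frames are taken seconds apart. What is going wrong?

The likeliest cause is parallax from nearby grass. Moving 10 cm shifts a clump 20 cm away by about 27°, whereas turning on the spot shifts everything equally and preserves the match. Bright sky probably worsens this by making those shifting silhouettes dominate the difference.

Raise the camera above the grass, to around 80 to 100 cm. To check first, rerun your existing frames and reference with sky pixels set to zero, confirming that this spares sunlit grass and reduces skyline contrast. Also try using only the band containing distant trees or skyline, if visible, masking the grass, rover and sun. Blurring to about 1° to 2° per pixel also suppresses individual blades and hard shadows.

Then repeat the sideways test at 10, 25, 50 and 100 cm, with a new reference if you changed height. If the camera must stay low and errors persist, or the horizon is featureless, use a gyro with a calibrated compass, or dual antenna GNSS.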